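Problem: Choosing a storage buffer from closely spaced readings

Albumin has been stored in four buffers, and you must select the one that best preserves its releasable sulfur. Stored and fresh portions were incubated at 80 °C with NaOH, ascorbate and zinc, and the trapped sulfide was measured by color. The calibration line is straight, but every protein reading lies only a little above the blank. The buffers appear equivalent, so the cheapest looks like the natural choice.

Likely cause: Ascorbate strongly suppresses the yield in hot NaOH, so real differences may be buried in background. The reason for the suppression is unknown, but alkaline release requires no reducing agent.

Remedy: Postpone the choice and reassay with ascorbate omitted. To 50 µL containing 0.5 mg albumin, add 100 µL of 0.4 M trisodium phosphate, which scatters less than NaOH. Follow with 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Zinc must go in before heating, or about four-fifths of the signal is lost. Cap and shake for 45 minutes at 95 °C. Spin, wash the pellet three times with phosphate-buffered saline, develop methylene blue and read at 663 nm against blanks and standards handled alike.

Verification: Fresh albumin should come out near 270 µmol/g. Spike it into each buffer to check recovery, then favor the buffer whose stored sample stays closest to fresh material. Because disulfides also contribute, this ranks preservation of alkali-labile sulfur and cannot establish that polysulfides survived.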